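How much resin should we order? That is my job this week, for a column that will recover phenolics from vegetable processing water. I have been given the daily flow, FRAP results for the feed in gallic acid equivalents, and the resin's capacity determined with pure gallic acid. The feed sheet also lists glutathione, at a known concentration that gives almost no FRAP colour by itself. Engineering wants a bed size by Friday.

Dividing the apparent daily load by resin capacity could have me buying double what we need. Glutathione looks inert alone, but twofold thiol can roughly double a phenol's FRAP response, with some combinations nearing fivefold. Electron bookkeeping for simple recycling tends to miss part of that inflation.

I'll remeasure the feed, masking test portions first with 2.5 moles of mercury(II) acetate per mole of glutathione and collecting the highly toxic waste. Real process water is unproven territory, so I'll check that added glutathione, once masked, leaves the reading unchanged. Then I'll size the bed from masked concentration times daily flow, divided by capacity.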